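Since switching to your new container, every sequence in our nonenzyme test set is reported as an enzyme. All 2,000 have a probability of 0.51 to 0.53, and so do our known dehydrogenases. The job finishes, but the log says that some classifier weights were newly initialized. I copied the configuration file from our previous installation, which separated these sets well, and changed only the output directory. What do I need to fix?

Your trained classifier weights almost certainly aren't loading. The model is substituting a random final layer, which explains both the warning and everything scoring near 0.5. Discard this run, as changing the cutoff won't rescue it.

Most likely, the model setting in your old configuration now resolves to the base protein model instead of the fine-tuned checkpoint. Open a shell inside the container and check that location, especially if it's a relative path or cached model name. Mount the trained model directory, using --bind for Apptainer or -v for Docker, and give its absolute path within the container. Start from the new version's example configuration, since a renamed key can silently trigger a default.

If the right checkpoint is already being read, the layer names or architecture probably differ between versions. The giveaway is a log that also lists unused classifier weights. In that case, use the checkpoint released for this container.

Test ten dehydrogenases and ten nonenzymes before rerunning everything. The warning should disappear and the scores should separate again. If they don't, use your previous installation for now and send us the configuration, full log and container tag. Keep those twenty sequences as a check for future upgrades.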